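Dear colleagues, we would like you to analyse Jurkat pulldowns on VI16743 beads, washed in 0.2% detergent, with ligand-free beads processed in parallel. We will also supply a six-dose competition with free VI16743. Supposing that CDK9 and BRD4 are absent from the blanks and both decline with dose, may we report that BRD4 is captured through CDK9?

Sticking to the matrix would be the usual objection, and clean blanks would answer it.

The difficulty is that shared loss is being read as physical linkage. Two proteins that each bind a bait will both be released by its soluble form, just as a target and its passenger are. Your experiment would therefore show specificity alone, and the proposed sentence could demote a target to a CDK9 accessory.

VI16743, like several kinase inhibitors of unrelated structure, enriches BRD2, BRD3 and BRD4 together, probably by engaging their bromodomains. We'll extract all three from your data. Please describe them as putative direct binders, notwithstanding CDK9 or the absence of an obvious acetyl-lysine mimic.

To go further, send two more dose series, one with a BET bromodomain inhibitor and one with a selective CDK9 inhibitor. BRD4 tracking CDK9 in the latter would support your sentence. BRD4 staying put there, but leaving with the BET inhibitor, would support direct binding.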